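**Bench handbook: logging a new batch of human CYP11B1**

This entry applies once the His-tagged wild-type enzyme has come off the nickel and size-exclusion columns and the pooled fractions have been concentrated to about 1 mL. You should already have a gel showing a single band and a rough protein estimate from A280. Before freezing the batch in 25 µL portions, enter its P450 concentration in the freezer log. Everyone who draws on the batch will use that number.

Do not use our generic CO assay. Even with excess substrate, dithionite reduces only some of the CYP11B1, and the rest goes uncounted.

1. **Set up two 1 cm cuvettes at about 1 µM.** Use 50 mM potassium phosphate (pH 7.4), 150 mM NaCl, 20% glycerol and 0.05% Tween 20 at room temperature. Each will check the other.
2. **Save absolute spectra after each addition.** Blank against the same mixture without enzyme. Difference traces cancel out the unreduced protein you need to see.
3. **Look for an initial peak near 417.5 nm.** A peak around 392 nm suggests that detergent or another ligand already occupies the site.
4. **Give cuvette A 400 µM 11-deoxycorticosterone from concentrated DMSO stock.** At a Kd of 15 µM, this fills about 96% of sites. The peak should settle near 392 nm and ignore further steroid. If a low-spin shoulder lingers, check for imidazole carried over from the column.
5. **Calculate stock µM as A393 × dilution / 0.096.** This estimate needs no reduction. It does need pure protein and a clean shift, because the coefficient is generic and inactive heme can contribute.
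6. **Give cuvette B 5 mM Cymal-5 and no steroid.** This is the essential change, as it lets wild-type enzyme convert completely to the ferrous CO complex.
7. **Add a few grains of fresh dithionite, scan, then gently bubble CO in the hood.** Keep scanning to catch the maximum near 448 nm, because the complex can decay.
8. **Inspect that scan.** A remaining 392 nm peak means unreduced enzyme, and a 420 nm bump suggests inactive P420. A plateau alone does not establish full conversion.
9. **Subtract the pre-CO scan.** For a fully converted sample, stock µM is (ΔA450 − ΔA490) × dilution / 0.091.
10. **Compare and log both values.** If B reduced incompletely or gained P420, it gives only a minimum, so label the tubes from A.
11. **Discard B.** Cymal-5 may bind as a substrate would and must stay out of activity assays.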